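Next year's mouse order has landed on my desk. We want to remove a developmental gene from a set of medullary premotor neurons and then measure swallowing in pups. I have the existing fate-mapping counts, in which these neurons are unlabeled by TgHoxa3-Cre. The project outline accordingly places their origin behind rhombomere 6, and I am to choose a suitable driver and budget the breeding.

The usual move is to cross off r5/r6 and shop for a more posterior driver, but that discards a region we never examined. TgHoxa3-Cre omits caudal r6. If our neurons arise there, I could spend a year breeding mutants in which they retain the gene.

My first purchase should therefore be MafB-Cre, which spans r5 and the entirety of r6, along with Egr2-Cre. Each of the three lines gets its own cross to our reporter. The mapping evidence is slim, so I'll budget for matched E11.5 embryos and check the caudal limits against the end of Egr2-Cre's r5 band.

Then I'll score the proportion of marker-positive premotor cells carrying reporter in each mouse. An r5 source would show with every line, and a rostral r6 source with both broader lines. Given our counts, two outcomes seem likely. If only MafB-Cre labels them, and late Cre expression doesn't explain it, I'll treat them as caudal r6 and delete with that line. If MafB-Cre misses them despite full coverage, I'll look at other segments.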